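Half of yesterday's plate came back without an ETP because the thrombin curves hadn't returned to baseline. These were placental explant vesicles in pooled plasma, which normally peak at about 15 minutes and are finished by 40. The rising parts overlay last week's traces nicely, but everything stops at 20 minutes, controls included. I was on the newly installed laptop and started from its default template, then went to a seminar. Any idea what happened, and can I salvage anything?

The new laptop's default template was almost certainly set to measure for 20 minutes. Every well stopping together points to the run settings, and the matching upstrokes suggest the assay itself was fine. ETP is the area under the whole curve, so the software can't report it without the tail.

Open yesterday's file and compare its measurement time with last week's. If it says 20 minutes, you have your answer. If it says 60 or more, check whether the raw data continue past 20 minutes, in which case only the display or analysis window needs extending. If they really stop early, look in the run and system logs for the laptop going to sleep or losing its connection to the reader.

You can keep the lag times, along with peak, time to peak and velocity index for wells that clearly passed their maximum. Treat those last three as provisional, because the correction for alpha-2-macroglobulin-bound thrombin relies on the tail, and drop them for curves still rising or just levelling off. Check any ETPs that were reported too, trusting them only if the curve really reached baseline. To see how much the cutoff matters, reanalyse a copy of last week's data truncated at 20 minutes, if your software allows.

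The missing ETPs need a rerun with fresh aliquots, since the reaction in that plate has finished. I wouldn't extrapolate the tails. If the vesicles are irreplaceable, report lag time and the area up to 20 minutes for all samples, clearly labelled as a partial area, which will also reflect how early each curve started.

For the repeat, copy the working template from the old computer and set 60 minutes. Confirm the temperature is 37 °C and that the read interval, filters and calibrator activity are right, as those may have been defaults yesterday too. Disable sleep and automatic restarts, then save the template under an obvious name.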